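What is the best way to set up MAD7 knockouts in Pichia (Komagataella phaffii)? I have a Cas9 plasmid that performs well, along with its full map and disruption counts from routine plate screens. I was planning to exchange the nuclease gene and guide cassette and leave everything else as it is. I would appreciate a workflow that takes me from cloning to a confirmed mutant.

**Best answer:** A straight swap usually carries over the SV40 nuclear localization signal, and that can leave MAD7 roughly ten times less effective than it could be. The signal is the first thing to get right.

1. Build your lead construct with a start codon, human-codon MAD7, a single C-terminal signal from K. phaffii Set7, and a stop codon.
2. Make its SV40 counterpart. If you can, put both signals on several coding sequences. The two choices interact, and even different human optimizations can differ severalfold. Pichia optimization is a poor fallback, as it can give sparse plates with no editing. Too much nuclear enzyme might be harmful, although that is unproven, so don't assume a stronger promoter or more signal copies will help.
3. Express the guide with flanking ribozymes, starting with the scaffold the developer supplies for E. coli.
4. Design two or more 21-nucleotide spacers, since some guides do nothing. Use protospacer adjacent motifs that open with three thymines. Those opening with cytosine almost never deliver.
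5. Target GUT1, pick 40–70 transformants at random per construct, and look for poor growth on glycerol. Note colony yield as a possible warning of toxicity. If an SV40 version disappoints, change the signal before the codons.
6. Try the best construct on other genes. For 95% odds of a hit at disruption frequency p, pick ln(0.05)/ln(1−p) colonies. That works out to 74 at 4% and four at 60%.
7. Sequence for frameshifts, expecting roughly a third of edits to be in frame.

The preference for Set7 has not been established across guides, loci or promoters, and it says nothing about N-terminal or double signals. Your side-by-side comparison is therefore worth doing. Also keep your Cas9 plasmid. Even well-tuned MAD7 succeeds at considerably fewer genes, so use Cas9 for routine work when licensing and target sites allow.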